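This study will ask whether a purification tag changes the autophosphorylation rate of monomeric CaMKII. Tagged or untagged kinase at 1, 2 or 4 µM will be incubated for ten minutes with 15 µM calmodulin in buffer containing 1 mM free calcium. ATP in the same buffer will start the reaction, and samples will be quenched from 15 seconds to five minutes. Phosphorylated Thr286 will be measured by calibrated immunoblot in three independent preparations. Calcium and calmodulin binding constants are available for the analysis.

Calmodulin loading will be calculated at equilibrium. That treatment can overpredict phosphorylation by around two orders of magnitude relative to kinetic models when calcium is limiting, below roughly 50 µM, and the readout falls within about five seconds. Here, free calcium is 1 mM throughout, and loading finishes before ATP arrives. Separate rate equations for the two lobes are therefore unnecessary.

1. We will calculate the fully loaded fraction with the Adair-Klotz equation, f = B4c⁴/(1 + B1c + B2c² + B3c³ + B4c⁴). Here c is free calcium, and each Bn is the product of the first n stepwise macroscopic association constants. The fraction should be close to one.

2. We will calculate the kinase-calmodulin complex as [S − √(S² − 4EL)]/2, where E is total kinase, L is f times total calmodulin, and S = E + L + Kd. Because calmodulin is in excess and its Kd for kinase is well below 1 µM, nearly every subunit should be occupied.

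3. We will subtract the signal from a control without ATP and convert band intensities to phosphorylated fractions using a fully phosphorylated standard. Only exposures in the linear range will be used.

4. We will fit each preparation's time courses jointly across kinase concentrations, allowing occupied subunits to pair and phosphorylate. If pairing affinity and catalytic rate cannot be separated, we will report one apparent second-order rate constant.

5. We will report the ratio of tagged to untagged rate constants with a 95% confidence interval, treating preparations as the replicates.

6. We will inspect the residuals and repeat one condition for each construct with twice the calmodulin. An unchanged rate will support the assumption that both are saturated.

The conclusion will apply to the tag's effect on fully activated kinase.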